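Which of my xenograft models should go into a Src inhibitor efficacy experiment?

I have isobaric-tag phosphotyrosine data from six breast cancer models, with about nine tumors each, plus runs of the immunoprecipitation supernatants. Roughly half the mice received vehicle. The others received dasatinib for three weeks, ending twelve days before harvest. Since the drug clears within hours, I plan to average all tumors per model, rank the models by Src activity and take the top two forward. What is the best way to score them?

Best answer: That ranking would mix each model's native signaling with the aftereffects of treatment, and a strongly suppressed model could land misleadingly low. Weeks of dasatinib can leave Src family kinases, their substrates and other targets underphosphorylated for one to three weeks, long after plasma clearance. Score the models from vehicle tumors only, and analyze the dosed ones as treated.

1. Separate the arms, keeping four or five tumors in each. Look up sizes and harvest dates, and confirm immediate freezing, because ischemia changes phosphotyrosine.
2. Correct loading with the supernatant channel medians. Centering the enriched phosphopeptides could hide widespread suppression.
3. Within each model, compute log2(treated intensity / mean vehicle intensity) per site. Test across models, apply Benjamini–Hochberg correction and check the direction in each.
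4. Expect Src family sites to fall together with substrates such as CDCP1, tensin and protein kinase C delta. Run kinase enrichment on the decreased phosphoproteins.
5. See whether DDR1 and ephrin receptors also fall. An unrelated drug, if you have such samples, should leave a different pattern. Check tumor size, protein abundance and immune content as alternative explanations.
6. For your shortlist, take the sites in each model's vehicle tumors that are more than 1.5-fold above the cohort mean, and run kinase enrichment on them. Favor models whose elevated sites point to Src family kinases. This may track sensitivity better than phosphorylation of the kinases alone.

Do not choose by depth of suppression, which can appear even in tumors that regrow during treatment. Nor would a lack of shared RNA sequencing changes justify pooling, since the phosphorylation decrease can occur without them.

The score is not a validated predictor, so your efficacy experiment will be its test. Evidence for persistence is also limited to one drug and regimen, and step 3 will show how much remains in your tumors.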